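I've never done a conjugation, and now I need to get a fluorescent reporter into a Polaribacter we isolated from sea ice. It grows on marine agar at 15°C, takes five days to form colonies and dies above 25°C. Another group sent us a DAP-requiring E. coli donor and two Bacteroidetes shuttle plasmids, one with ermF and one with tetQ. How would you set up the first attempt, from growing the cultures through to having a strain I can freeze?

I'd start with ermF, mate at 20°C and select at 15°C. First, spot the isolate on marine agar with 0 to 100 µg/ml erythromycin and choose about twice the lowest concentration that stays clear for three weeks. Keep tetQ as the backup, since magnesium and calcium in marine medium weaken tetracycline. Check that the plasmid has an oriT and that the reporter has a Bacteroidetes promoter, as E. coli promoters generally won't work.

Grow the Polaribacter in marine broth at 15°C to mid or late exponential phase, allowing two to four days. Transform the donor and grow it at 37°C in LB with 0.3 mM DAP and the plasmid's E. coli antibiotic, usually ampicillin at 100 µg/ml. On mating day, subculture it to an OD600 of about 0.5.

Gently pellet about 5 ml of each, wash twice to remove antibiotic and resuspend in cool marine broth, so the warm donor can't harm your isolate. Mix at 1:1 and 1:4 donor to recipient by OD, concentrate each to 50 µl and spot onto dry marine agar with DAP. Spot each parent alone too. Harvest duplicate spots after 24 and 48 hours.

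Scrape each into 1 ml of cool marine broth, wash, and spread 100 µl and the concentrated remainder on erythromycin marine agar without DAP, which stops the donor growing. Both parent controls should stay blank. Plate a dilution without antibiotic or DAP to confirm the recipient survived. Bag the plates and allow two to three weeks.

Restreak several colonies twice on selection, then confirm by reporter PCR, 16S sequencing and fluorescence against the autofluorescent parent. LB with DAP at 37°C will reveal any lingering donor. Freeze two or three clones at minus 80°C in marine broth with 20% glycerol, and test revival.

If nothing appears, try more donor, half-strength sea salts during mating, and tetQ. Tetracycline can let plasmid-free recipients form colonies after about a week in the related Flavobacterium psychrophilum. Your isolate may differ, so run a matched mating with plasmid-free donor alongside tetQ and pick while that control is blank. If both give similar counts, titrate the tetracycline or, if your isolate is gentamicin sensitive, replace the tetQ coding sequence with aac(6′)-aph(2″). Persistent failure suggests restriction or an incompatible replicon, so try a mariner transposon next.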